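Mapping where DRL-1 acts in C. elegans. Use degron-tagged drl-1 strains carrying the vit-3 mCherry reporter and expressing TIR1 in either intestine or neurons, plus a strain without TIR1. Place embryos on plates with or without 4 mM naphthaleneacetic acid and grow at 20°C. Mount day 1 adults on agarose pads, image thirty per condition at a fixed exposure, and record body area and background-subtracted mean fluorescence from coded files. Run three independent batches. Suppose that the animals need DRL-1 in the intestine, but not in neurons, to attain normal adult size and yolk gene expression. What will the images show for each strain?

If this experiment misled you despite clean controls, the likeliest place to look would be timing. Depletion runs throughout larval growth, so small, dim worms might simply be young, and the strain without TIR1 would not reveal that. However, delay would have to leave them at about the final moult, when vit-3 is only switching on, to explain a large loss of signal. Selecting true day 1 adults by vulval morphology and time since L4 makes that unlikely. Developmental effects could still contribute, but your question is which tissue needs DRL-1 for animals to attain normal size and yolk expression, and a larval requirement counts. You would only need to start auxin at late L4 or later to claim an ongoing adult role.

Another hidden step is degradation itself. Poor neuronal depletion could give a falsely reassuring result, although auxin generally reaches worm neurons well at this dose, and under your premise they would look normal either way. Conversely, TIR1 can degrade some tagged protein without auxin. That would have to be severe to erase the contrast, and comparing untreated TIR1 animals with the strain lacking TIR1 will expose it. The latter strain also shows any effect of 4 mM naphthaleneacetic acid alone.

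I expect the intestinal TIR1 strain on auxin to give visibly smaller adults with much weaker intestinal mCherry, so both body area and mean fluorescence will fall relative to its untreated siblings. They may also reach adulthood later. Without auxin, that strain should look normal or nearly so. The neuronal TIR1 strain and the strain without TIR1 should remain normally sized and brightly fluorescent with or without auxin, apart from any slight shared effect of the compound. That pattern places the requirement for DRL-1 in the intestine.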